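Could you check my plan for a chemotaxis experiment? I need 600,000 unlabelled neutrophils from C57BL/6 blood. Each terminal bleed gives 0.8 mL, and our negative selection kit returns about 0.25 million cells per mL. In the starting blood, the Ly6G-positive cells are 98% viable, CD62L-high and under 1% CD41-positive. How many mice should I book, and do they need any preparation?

Book three untreated mice, plus a spare, and keep your current isolation.

Donor preparation matters when many neutrophils carry bound platelets, as they often do in mouse blood. Those aggregates lower recovery, probably because they are discarded during selection, and depleting platelets before bleeding can then improve yield. However, the platelet marker CD41 appears on under 1% of your neutrophils before selection. There are almost no aggregates to rescue, so depletion would add an injection and a bleeding risk without a useful gain.

1. Divide the cells required by the product of yield and blood volume per mouse. Here, 600,000 / (250,000 × 0.8) gives three donors with no margin, which is why I suggest the spare.
2. Bleed into your usual anticoagulant, record the volume, and count neutrophils in an aliquot.
3. Run the kit, then divide purified neutrophils by starting neutrophils to track recovery.
4. Check purity, viability, CD62L and CD11b before loading the chemotaxis chambers.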